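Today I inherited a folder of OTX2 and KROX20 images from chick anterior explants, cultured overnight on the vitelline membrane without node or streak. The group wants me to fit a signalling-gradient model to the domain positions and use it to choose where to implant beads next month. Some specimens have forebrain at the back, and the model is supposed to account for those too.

Images like these can arise when the excision gap remains open and confinement is slack: the neural halves meet head-on and bulge backwards. Fitting those coordinates would turn tissue movement into a fictitious reversed gradient and misplace our beads.

I'll request fresh cultures first. We must clear yolk and saline, slide the cut sides together, and fence each whole explant tightly with membrane burns at about 250°C. That should allow healing and keep forebrain in front. Since the rescue is documented only through examples, I'll verify it on movies before fitting anything.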